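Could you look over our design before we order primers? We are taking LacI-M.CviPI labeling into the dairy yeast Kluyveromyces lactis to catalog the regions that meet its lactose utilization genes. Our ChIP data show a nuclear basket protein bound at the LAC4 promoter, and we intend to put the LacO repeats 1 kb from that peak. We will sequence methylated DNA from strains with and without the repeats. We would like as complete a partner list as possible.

A short list from that strain could make a well-connected locus look isolated. In Saccharomyces cerevisiae, arrays within roughly 3 kb of a pore attachment site recover only a fraction, sometimes under a tenth, of the distant contacts seen from 6–9 kb. The likely reason is that a short tether limits the space the enzyme visits. This is untested in your species, so build a check into the design.

1. Mark every basket protein peak on either side of LAC4.
2. Keep your proposed strain, and make another with the array 7–9 kb from the promoter peak and no nearer to any other. If possible, add one on the opposite flank to help expose effects of local context.
3. Give each strain 256 repeats and about two hours of weak induction, titrated for the best local signal over the array-free control.
4. Using identical thresholds, count enriched nucleosome-depleted regions more than 30 kb away or on other chromosomes.

If distant hits rise with the offset while local hits hold steady, build your catalog from the offset strains. Good local labeling alone cannot validate the 1 kb design.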